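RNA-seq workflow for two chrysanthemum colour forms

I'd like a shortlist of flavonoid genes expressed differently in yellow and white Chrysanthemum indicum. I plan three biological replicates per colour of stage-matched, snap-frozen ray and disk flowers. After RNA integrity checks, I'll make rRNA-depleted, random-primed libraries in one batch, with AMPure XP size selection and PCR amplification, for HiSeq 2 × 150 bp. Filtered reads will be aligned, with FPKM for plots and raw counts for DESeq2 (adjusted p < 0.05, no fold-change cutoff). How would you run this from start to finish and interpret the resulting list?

Size selection, PCR and alignment favour some transcripts over others, but each gene is compared with itself across libraries made in one batch from the same species. Those biases should be nearly equal in both colours and largely cancel, so they are unlikely to create differences that hold across replicates.

Collect from three independent plants per colour, keeping ray and disk tissue matched. Extract, DNase-treat, check integrity, prepare the libraries together and multiplex them. Trim reads, align with a splice-aware aligner to one C. indicum reference, and count fragments per gene. Check mapping rates and PCA, then run DESeq2 on raw counts for all expressed genes, analysing floret types separately if sampled separately. Keep FPKM for plots.

From genes with adjusted p < 0.05, extract flavonoid annotations such as CHS, CHI, F3H, F3′H, FLS, FNS and their MYB regulators. Rank by shrunken fold change and abundance, since small changes can pass. The result is a credible shortlist of flavonoid genes expressed differently between the forms, ready for qPCR and pigment follow-up.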